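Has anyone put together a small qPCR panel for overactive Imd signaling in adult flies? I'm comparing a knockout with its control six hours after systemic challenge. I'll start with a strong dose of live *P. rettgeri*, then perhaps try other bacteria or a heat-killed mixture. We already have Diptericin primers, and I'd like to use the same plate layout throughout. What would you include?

**Best answer:** Put *Attacin D* first for *P. rettgeri*. At that time and dose, it can uncover loss of inhibitors such as Pirk or Pickle while Diptericins show no difference at all. Keep your existing primers just to confirm induction.

Add a reference gene and unchallenged samples of both genotypes, then compute 2^(−ΔΔCt) with the infected control set to one.

Your layout may have to change, though. A gene can depend on Imd alone under one challenge and on Imd plus Toll under another. That joint input can hide a regulator like Pickle, which restrains Relish-only transcription. Even *Attacin D* has this problem when heat-killed *E. coli* and *M. luteus* are injected together. For each new stimulus, pick a transcript that fails to induce in *imd* mutants but still induces in *spätzle* mutants.

The evidence is narrow and not every lab sees the same pattern, so test a *pirk* mutant yourself. If your marker shows no extra induction there, swap markers or inject less. Confirm any hit over a deficiency or with a rescue construct.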